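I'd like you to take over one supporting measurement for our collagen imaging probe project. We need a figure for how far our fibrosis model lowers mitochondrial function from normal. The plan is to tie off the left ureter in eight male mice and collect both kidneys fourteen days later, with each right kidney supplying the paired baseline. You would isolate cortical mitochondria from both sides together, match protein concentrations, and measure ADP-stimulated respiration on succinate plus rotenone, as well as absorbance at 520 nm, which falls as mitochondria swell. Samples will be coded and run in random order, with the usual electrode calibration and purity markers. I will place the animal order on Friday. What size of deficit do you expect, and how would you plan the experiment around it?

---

Fourteen days of complete ureteral obstruction is known to cause severe tubular atrophy and mitochondrial injury, so lower respiration on the left is very likely. The requested figure, however, is the fall from normal, and a gap between the two kidneys could arise in other ways.

Electrode drift and handling order are covered by calibration, joint isolation, coding and randomization. Fibrotic cortex may yield pellets with more nonmitochondrial protein, lowering respiration per milligram, but the planned purity markers should reveal that. Isolation may also lose the most damaged organelles, which limits the claim to recoverable mitochondria without invalidating the comparison.

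The baseline is harder to defend. Once the left ureter is tied, the right kidney takes over filtration, grows, and reabsorbs more sodium, all while sharing the circulation of an injured animal. If its respiration rose to 120 percent of normal while the left fell to 60, the paired deficit would be 50 percent. An unchanged right kidney and a left kidney at 50 would give exactly the same answer. Alternatively, systemic stress could impair the right side and conceal part of the deficit. Swelling has the same ambiguity, since absorbance on the right cannot be assumed normal either.

Compensatory growth is well established, whereas a shift in function per milligram of mitochondrial protein is a risk of uncertain size and direction. Nothing in the design can measure it, because every animal has an obstruction, and additional pairs would only estimate the same ambiguous ratio more precisely.

From general knowledge of the model, a reasonable expectation is respiration roughly 30 to 50 percent below normal, probably with lower starting absorbance. Confidence is high in the direction of the respiratory change but low in its size.

Friday's order should therefore include eight additional matched males for sham surgery, collected on day fourteen and processed in the same coded batches. The reported deficit should compare obstructed left kidneys with sham left kidneys, with the paired right kidneys retained as a secondary comparison.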